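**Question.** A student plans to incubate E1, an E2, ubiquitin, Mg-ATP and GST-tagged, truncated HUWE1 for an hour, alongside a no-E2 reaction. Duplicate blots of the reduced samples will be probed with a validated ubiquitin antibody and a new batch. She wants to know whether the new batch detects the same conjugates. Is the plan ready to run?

**Model answer.** The control omits a whole protein, removing its physical presence and its catalysis together. Such comparisons mislead when the difference is attributed to catalysis alone. Limited evidence shows that this ligase construct can make polyubiquitin with an E2 variant that cannot be charged. A claim that her E2 transfers ubiquitin would therefore need a catalytically dead control and a thioester assay.

Her question, however, concerns the antibody. The E2 might well promote conjugation without carrying ubiquitin, but the products would still be ubiquitin conjugates, and both blots would receive the same ones.

The plan is ready. She should load equal portions of each reaction, match antibody concentrations and exposures, and accept the new batch if it reproduces the validated antibody's smear with similarly low background.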